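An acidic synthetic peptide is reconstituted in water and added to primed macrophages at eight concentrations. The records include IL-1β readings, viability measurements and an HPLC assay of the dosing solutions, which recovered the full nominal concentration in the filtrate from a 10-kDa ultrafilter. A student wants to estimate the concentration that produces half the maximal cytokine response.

Each reading arises from dissolved peptide plus any engulfed particles. For nominal concentration C and dissolved fraction f, the dissolved dose is fC. With candidalysin in water, f can be small, understating potency while particles may activate NLRP3. That calls for neat DMSO first, doses near or below 1 µM and microscopy, although mixed reports make checking locally necessary. Here everything passes the ultrafilter, so f ≈ 1 and the particle contribution vanishes. Keep the water stock and fit the usual curve over nontoxic doses: response = baseline + span × Cⁿ/(EC50ⁿ + Cⁿ), where n sets the steepness.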